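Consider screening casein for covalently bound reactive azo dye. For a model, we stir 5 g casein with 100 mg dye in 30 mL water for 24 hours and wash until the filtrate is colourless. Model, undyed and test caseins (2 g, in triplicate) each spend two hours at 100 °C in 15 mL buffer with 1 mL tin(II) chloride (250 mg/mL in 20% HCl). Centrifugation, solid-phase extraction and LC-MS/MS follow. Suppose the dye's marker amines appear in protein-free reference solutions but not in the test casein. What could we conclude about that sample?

We could conclude only that no marker was recovered. Whether the sample is free of that dye depends on the result for the dyed model casein.

The protein-free references show that dissolved dye can be cleaved and its amines detected, but 2 g of casein changes the conditions considerably. The protein takes up acid, its phosphate groups can bind tin, and clumps may shield bound dye from the reductant. Released sulfonated amines can also adsorb to positively charged protein and leave with the pellet. Moreover, any fragment carrying the reactive anchor stays covalently attached after azo cleavage, so we can expect to see only the amines from the other part of the molecule.

The model tests these steps together. If it gives clear markers and undyed casein gives none, we can report the test sample as negative for that dye, down to a limit estimated by diluting model casein with undyed casein. If the model is also blank, our method has failed in this matrix and the sample's status remains unknown.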